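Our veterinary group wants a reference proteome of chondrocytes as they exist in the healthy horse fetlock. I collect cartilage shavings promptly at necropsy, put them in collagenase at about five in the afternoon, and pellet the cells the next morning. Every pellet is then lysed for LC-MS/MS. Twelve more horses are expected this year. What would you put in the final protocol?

Your cells spend the night alive in collagenase, changing their proteins as they go. Even a brief digest with translation inhibitors leaves signaling and degradation active. Instead, give the fresh shavings 2 hours in 0.1% paraformaldehyde at 4°C, rinse with PBS, and then digest with pronase followed by collagenase. Such mild fixation still allows cell release and coverage of around 7,000 proteins. Confirm that it transfers to fetlocks by fixing matched halves before and after digestion, looking for good yield and much lower HMOX1 in those fixed first.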